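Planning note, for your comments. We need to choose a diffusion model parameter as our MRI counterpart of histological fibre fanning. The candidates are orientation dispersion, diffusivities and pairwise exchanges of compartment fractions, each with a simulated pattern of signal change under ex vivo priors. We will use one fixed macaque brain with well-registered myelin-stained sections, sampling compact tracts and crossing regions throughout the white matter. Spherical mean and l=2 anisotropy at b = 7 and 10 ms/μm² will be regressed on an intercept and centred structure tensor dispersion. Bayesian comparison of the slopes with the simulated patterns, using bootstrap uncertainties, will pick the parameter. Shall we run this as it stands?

Pure fanning has a clear signature: it lowers l=2 anisotropy and leaves the spherical mean unchanged. Changes in diffusivities or compartment fractions generally move the mean, so the comparison will depend heavily on whether that slope is near zero.

Fixation lowers diffusivities, but the ex vivo priors and high b values allow for that. Registration is good. Sections capture only in-plane dispersion, which should mostly weaken the slopes without creating a change in spherical mean.

The sampling worries me more. Moving from compact tracts to crossing regions gives a wide range of dispersion, but it probably also changes axon packing, myelination and extracellular space. The structure tensor itself can respond to stain density and contrast. With dispersion as the only regressor, its slope absorbs whatever varies with it, and centring does nothing to remove that. At these b values the spherical mean strongly reflects the restricted water fraction, so even a modest packing difference would produce a slope that pure dispersion cannot explain.

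An exchange of compartment fractions, however, can lower both the mean and the anisotropy. It could therefore win even though orientation dispersion is the true counterpart of fanning. Bootstrapping many voxels would tighten the uncertainty around the confounded slope and make the wrong choice look decisive.

I consider that a substantial risk, though I cannot say it will certainly flip the result, so I would not run this unchanged. I would add myelin stain density from the same sections as a covariate and compare the adjusted dispersion slopes with the simulations. Since staining is an imperfect proxy for packing, I would accept the winner only if it also holds within compact tracts alone.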